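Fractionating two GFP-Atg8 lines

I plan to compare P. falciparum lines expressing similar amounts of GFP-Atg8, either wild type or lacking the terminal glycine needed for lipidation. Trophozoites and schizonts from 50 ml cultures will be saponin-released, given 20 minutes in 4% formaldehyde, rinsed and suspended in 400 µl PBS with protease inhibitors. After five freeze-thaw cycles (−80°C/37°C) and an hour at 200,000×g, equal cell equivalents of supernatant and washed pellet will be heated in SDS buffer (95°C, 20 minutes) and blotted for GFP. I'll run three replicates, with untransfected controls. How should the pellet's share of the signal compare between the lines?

Ordinarily, wild-type GFP-Atg8 would have the larger pellet share, because its terminal glycine is joined to phosphatidylethanolamine in membranes, while the mutant would be mostly soluble.

That requires cytosol to escape from the parasites. Five freeze-thaw cycles and a pellet wash would normally be adequate, but these cells have first spent 20 minutes in 4% formaldehyde. This crosslinks soluble proteins to their surroundings, and neither rinsing nor freezing releases them. Unlipidated GFP-Atg8 will therefore sediment with the fixed cell material. Heating in SDS reverses some crosslinks, but only after the fractions have been separated, and untransfected controls will not reveal the trapping.

Expect most of the recovered signal in the pellet in both lines, with little difference between them and possibly some high molecular weight smearing. That would say nothing about whether membrane binding needs the glycine.

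Omit the fixation, and check that a soluble protein, such as free GFP, reaches the supernatant while an integral membrane protein pellets. The wild type should then show the larger pellet share.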